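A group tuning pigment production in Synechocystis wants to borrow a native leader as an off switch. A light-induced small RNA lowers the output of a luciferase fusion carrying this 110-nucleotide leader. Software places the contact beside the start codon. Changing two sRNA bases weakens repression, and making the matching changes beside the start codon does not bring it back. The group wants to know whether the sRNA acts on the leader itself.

The sRNA was altered for every contact those bases make, but the leader was repaired in only one place.

Suppose the segment pairs at two sites, A and B. Write a = 1 when A matches the sRNA supplied, otherwise 0, and define b likewise. If both are required, idealized repression follows a × b. With mutant sRNA, repairing A gives 1 × 0 = 0, although A is real. Only repairing both gives 1.

If either suffices, repression follows a + b − ab. A reporter altered at A then responds to both sRNAs, so persistent wild-type repression cannot exclude A either.

Therefore, mask A and search the leader and early codons for complements to the 10–15 sRNA bases around the mutation, allowing wobble pairs. If B appears, compensate A, B and both, preserving initiation signals and folding. For each reporter, including wild type, divide empty-vector luminescence by luminescence with each sRNA. A reversal of preference confined to the combined reporter implicates both sites. How often both are required is unknown, so let this panel decide.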